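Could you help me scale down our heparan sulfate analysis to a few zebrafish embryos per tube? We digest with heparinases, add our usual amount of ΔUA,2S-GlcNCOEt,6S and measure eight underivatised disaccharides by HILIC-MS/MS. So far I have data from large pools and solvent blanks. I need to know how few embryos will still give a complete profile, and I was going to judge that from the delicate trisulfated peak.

Judge it from ΔUA,2S-GlcNAc,6S first. Your internal standard is its close analogue and can contribute signal that persists however few embryos you use. That disaccharide may therefore become unmeasurable before the trisulfated one.

Start a run with solvent, then replicate vials containing only internal standard at several concentrations, and extract all eight analytes' transitions. Background that grows with concentration implicates the spike. Reduce it as far as precision allows, or change lots, and pool enough embryos to clearly exceed the remaining background. Pursue sulfate loss if these blanks are clean.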